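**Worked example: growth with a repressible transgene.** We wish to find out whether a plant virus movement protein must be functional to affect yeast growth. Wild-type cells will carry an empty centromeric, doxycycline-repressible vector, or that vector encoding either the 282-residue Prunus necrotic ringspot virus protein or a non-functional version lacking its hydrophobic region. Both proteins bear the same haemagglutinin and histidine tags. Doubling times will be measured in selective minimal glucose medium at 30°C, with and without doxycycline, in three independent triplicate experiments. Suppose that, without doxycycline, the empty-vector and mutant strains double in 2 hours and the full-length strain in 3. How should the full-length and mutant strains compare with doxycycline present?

I'll start with a cell carrying the full-length gene and no doxycycline. It continually makes the movement protein and takes three hours to double. Its mutant counterpart takes two, just like the empty-vector cell, so the plasmid and its activator don't explain the delay. The cost goes with the intact protein.

Now I move that cell into doxycycline. The drug enters and releases the activator from the promoter, transcription falls, and the existing message decays over roughly tens of minutes. The protein already in its membranes lingers, though, so I wonder whether the cell is really free of it when I measure growth. Even if the protein were completely stable, each division would halve it, leaving about an eighth after three divisions. A dilute inoculum allows several doublings, so carryover might slow the start of the curve, but it is unlikely to set the later exponential rate. Preculturing in doxycycline would remove that transient too.

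Next I consider leakage from the repressed promoter. To preserve a clear growth difference, a small residue of expression would have to do much of the harm that full expression does. With a low-copy vector and a protein that only lengthens doubling by half when fully on, that seems unlikely.

Does the cell mind the drug itself? At ordinary repressing doses, yeast fermenting glucose is barely affected, and both strains receive the same exposure. The mutant cell simply stops making something that was costing it nothing measurable.

With doxycycline present, I therefore expect the full-length and mutant strains to grow at essentially the same rate, both doubling in about two hours, like the empty-vector strain. The full-length strain recovers from three hours to two, while the mutant stays unchanged. That would show that the slowdown depends on expressing the full-length protein and, provided the mutant accumulates comparably, on its hydrophobic region.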